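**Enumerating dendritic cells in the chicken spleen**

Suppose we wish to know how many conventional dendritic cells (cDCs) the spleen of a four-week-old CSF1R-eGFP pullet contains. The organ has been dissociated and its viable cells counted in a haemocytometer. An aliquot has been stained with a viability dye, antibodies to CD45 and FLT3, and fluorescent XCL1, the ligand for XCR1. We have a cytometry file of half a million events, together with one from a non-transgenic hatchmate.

The signals in such a file have two sources. Antibodies and XCL1 bind proteins on the cell surface, whereas green fluorescence depends on the activity of a transgene. The two need not agree. About one splenic cDC in five is eGFP-negative or low, although its surface CSF1R matches that of the rest. An analysis that begins with green cells therefore undercounts, and one that demands bright green loses still more, because even reporter-positive cDCs are dimmer than macrophages.

Begin instead with broad leukocyte scatter, and select singlets, live cells and CD45-positive cells. Plot all of these as FLT3 against XCL1 binding. Enclose the FLT3-high XCR1-positive cluster, taking the XCR1 boundary from a fluorescence-minus-one control and the FLT3 boundary from the bright cluster's lower edge. Then calculate:

Total cDCs = (cluster events ÷ live singlet events) × viable cells recovered.

Only now examine eGFP, using the hatchmate to define negative, and keep both fractions in the total. The one-in-five estimate rests on limited evidence, so determine the proportion in every bird instead of applying a correction factor.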